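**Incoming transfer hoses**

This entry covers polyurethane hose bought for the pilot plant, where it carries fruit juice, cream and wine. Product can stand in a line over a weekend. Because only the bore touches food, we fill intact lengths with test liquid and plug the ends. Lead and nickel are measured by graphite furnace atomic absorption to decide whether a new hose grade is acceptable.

1. Fill replicate lengths with 3% acetic acid and separate lengths with 50% ethanol. This pairing matters most. Hose that easily passes in acid can fail on either metal in ethanol, where lead may be over a hundredfold higher. Other formulations release more into acid.
2. Record the wetted area and fill volume, because concentration depends on their ratio.
3. Hold for ten days at 40 °C. Weekend contact exceeds a day, and a 24-hour test can miss slowly emerging lead.
4. Incubate and prepare blanks of both liquids, including the plugs, so that contamination is not mistaken for release.
5. Calibrate, check spike recovery and set quantification limits for each liquid separately, since the furnace response can depend on the matrix.
6. Accept the grade only if the greater lead result and the greater nickel result both comply. They may come from different liquids. Repeat close calls.
7. Check an expensive rejection in the actual product, because agreement between these simulants and real foods is not well established for elastomers.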